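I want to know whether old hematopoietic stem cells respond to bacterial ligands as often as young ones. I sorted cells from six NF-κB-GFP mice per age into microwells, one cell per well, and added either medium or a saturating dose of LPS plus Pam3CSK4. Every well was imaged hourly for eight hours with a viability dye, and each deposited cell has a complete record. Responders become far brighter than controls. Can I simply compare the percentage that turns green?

Yes. A reporter percentage can mislead when it stands in for weak basal activity in a population identified by markers at harvest. Faint signaling may then be missed, and activated cells may already have differentiated out of the gate. You identified your cells before stimulation and have a record for every one, so a cell that changes its markers stays in the denominator. The response you are counting is also easy to detect. Proceed with the ordinary comparison.

1. Confirm from the first image that each included well held one live cell. Apply this rule without knowing the age or treatment.

2. Subtract local background and set a GFP threshold using the medium controls. Keep the exposure settings and threshold rule the same for both ages.

3. Record any cells already above threshold at the start. Define a responder as an initially negative cell that crosses the threshold while alive within eight hours.

4. For each mouse and treatment, calculate 100 × responders / initially negative live cells. Keep cells that later die in the denominator, and report deaths alongside the result.

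5. Subtract each mouse's medium percentage from its stimulated percentage. This gives one net response per animal.

6. Plot all twelve values and compare the ages with Welch's t-test, giving the difference in percentage points and its 95% confidence interval. The mouse is the replicate, since cells from one donor are not independent. If imaging took several days, use a linear model that includes day.

7. State the result as the proportion of stem cells that induce the reporter under this stimulus. A clearly lower value in old mice means that fewer of their cells did so within eight hours. If the interval includes zero, use its width to say how large a difference remains possible.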